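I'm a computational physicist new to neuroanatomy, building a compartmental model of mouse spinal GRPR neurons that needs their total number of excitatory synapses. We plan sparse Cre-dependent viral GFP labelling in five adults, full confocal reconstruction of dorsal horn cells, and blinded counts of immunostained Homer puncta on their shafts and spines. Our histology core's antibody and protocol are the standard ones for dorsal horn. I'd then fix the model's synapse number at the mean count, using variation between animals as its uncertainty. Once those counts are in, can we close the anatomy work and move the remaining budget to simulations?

Homer is the usual marker for excitatory synapses in the dorsal horn, partly because it stains well without the protease treatment that core postsynaptic proteins often need. The natural expectation is therefore one punctum per synapse. Sparse labelling limits assignment to the wrong cell, full reconstruction avoids extrapolating from a few dendrites, and including shafts avoids equating synapses with spines. Five animals scored blind should give a reasonable mean.

But suppose the count is reproducible and still wrong. Confocal imaging can merge neighbouring puncta or capture ones belonging to adjacent cells, although I expect modest errors when puncta must lie within the GFP profile. More troublesome would be synapses with little detectable Homer. It is a scaffold protein whose abundance varies, and glutamatergic transmission does not require every synapse to contain plenty of it. Most Homer puncta being synapses does not establish that most synapses have Homer puncta. Even good coverage across the dorsal horn could conceal poor coverage in one population, since scaffold composition differs with cell type and input.

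Nothing in this plan measures that coverage for GRPR neurons. Any missed class would be missed in all five mice, so variation between animals would give a deceptively tight uncertainty around a low number. The model might then compensate with inflated synaptic weights. I think some undercount is likely and a substantial one is a real possibility, though I cannot infer its size.

I would keep the anatomy open for one small calibration. In a subset of the same tissue, I would co-stain Homer with an independent postsynaptic marker such as PSD-95, using suitable antigen retrieval, and count puncta on GFP dendrites that face VGLUT-positive boutons. The fraction lacking Homer would provide a correction and its uncertainty. After that, the remaining budget can go to simulations.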